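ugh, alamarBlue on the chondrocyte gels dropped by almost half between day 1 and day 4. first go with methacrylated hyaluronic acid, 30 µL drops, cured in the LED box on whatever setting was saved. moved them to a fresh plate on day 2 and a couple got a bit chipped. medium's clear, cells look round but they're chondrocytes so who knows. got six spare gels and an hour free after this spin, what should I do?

Run live/dead on two spares. My bet is the plate move: cells on the old well bottoms counted on day 1, then got left behind.

Halve the gels, stain in about 2 µM calcein AM and 4 µM ethidium homodimer for 30 minutes, rinse and image the cut faces. Meanwhile, replot without the chipped gels and check the old plate for cells, if you kept it. Round is normal here.

Mostly green means carry on, using day 4 as baseline and a fresh plate for each read. Red throughout suggests curing or handling damage, so note the box's wavelength, intensity and time, then try half the exposure and check viability before encapsulating. A red core suggests starvation, so use thinner gels.

Keep the other four for day 7.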